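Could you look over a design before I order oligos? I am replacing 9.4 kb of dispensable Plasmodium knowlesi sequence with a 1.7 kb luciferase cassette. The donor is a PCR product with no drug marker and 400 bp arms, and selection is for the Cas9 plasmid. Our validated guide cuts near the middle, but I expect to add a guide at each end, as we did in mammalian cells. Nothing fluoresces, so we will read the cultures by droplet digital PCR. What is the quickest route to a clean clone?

Keep your central guide and extend the arms to at least 800 bp. Each will lie about 4.7 kb from the cut. At that distance, expect roughly half the survivors to be edited with 800 bp arms, against about one in seven with your present design.

Extra guides are probably unnecessary because the edited fraction falls only gradually with distance in P. knowlesi. The likely reason is that it lacks canonical end joining, so cut parasites generally use the donor or die. Changing the readout does not change this.

1. Confirm that both arms begin within 5 kb of the cut.
2. Fuse them to the cassette one at a time with nested primers. Your 3.3 kb product is well below the roughly 6 kb at which a plasmid donor becomes preferable.
3. Transfect, select as usual, and allow two to three weeks to reach 1% parasitaemia.
4. After recovery, use digital PCR to measure a target inside the deletion against a single-copy reference. Neither target should occur in the donor or plasmid. Estimate the edited fraction as p = 1 − (sample ratio/parental ratio). Early luminescence can come from unintegrated donor, and an ordinary junction band gives no proportion.
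5. Clone by limiting dilution and screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of one positive. That is five when p is 0.5, and 8-12 should leave spares.
6. Require both junctions and absence of the deleted sequence in each clone, since wild-type parasites often persist in the bulk culture.

These expectations rest on little evidence across loci, so let your measured p set the size of the screen. If the replacement slows growth, it will probably be rarer, and you should clone earlier.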